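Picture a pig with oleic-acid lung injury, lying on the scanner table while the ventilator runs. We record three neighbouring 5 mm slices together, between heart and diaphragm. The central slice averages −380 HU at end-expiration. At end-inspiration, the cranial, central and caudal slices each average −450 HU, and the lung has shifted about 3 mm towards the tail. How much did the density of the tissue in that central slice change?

Compare the neighbouring slices at inspiration before you do anything else. Movement biases the mean only when the tissue arriving differs from the tissue leaving.

In healthy or lavaged pigs it can differ. Their lung at this level gains something like 3 HU for each millimetre towards the hila. Breathing in then delivers denser tissue to your plane and cancels part of the fall, so what you see is conservative. You would estimate the tissue's own change by subtracting gradient times caudal displacement from the observed change.

Now look at our three readings. They are identical, and the 3 mm shift lies within the distance they cover. The gradient is zero, and zero times three is zero. So do the ordinary subtraction. Minus 450 less minus 380 gives minus 70 HU, and you report that fall as it stands.

Different laboratories get different answers about this gradient, so check adjacent slices in your own preparation, especially when you change the injury, posture or level.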